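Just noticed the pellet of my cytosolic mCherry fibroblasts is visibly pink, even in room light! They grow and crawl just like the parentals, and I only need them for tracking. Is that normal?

Yes, that's normal. mCherry absorbs green and yellow light strongly, so a few million well-expressing cells packed together look pink to the naked eye.

Since yours grow and crawl like the parentals, go ahead and track them. The brightness is useful, because you can turn down the excitation and shorten exposures for gentler long movies. Freeze a few early-passage vials in case expression drifts.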